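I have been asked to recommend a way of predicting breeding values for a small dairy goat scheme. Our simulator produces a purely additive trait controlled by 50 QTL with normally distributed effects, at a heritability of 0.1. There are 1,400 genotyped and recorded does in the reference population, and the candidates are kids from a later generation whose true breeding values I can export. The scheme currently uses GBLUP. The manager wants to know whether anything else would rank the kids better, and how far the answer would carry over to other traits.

My first instinct is that an additive trait with few, noisy records belongs to GBLUP. But the 50 QTL matter more. Each contributes 2p(1−p)a², where p is allele frequency and a is its effect, so with normal effects and U-shaped frequencies a handful carry much of the variance. GBLUP gives every marker the same prior variance, while trees can concentrate near those loci. That is probably why a tuned random forest can win here. Our small reference and low heritability favour it, so I expect a modest forest lead.

These are my steps.

1. I will cross 50, 100 and 5,000 QTL with 1,400 and 10,000 reference animals and heritabilities of 0.1 and 0.5, nesting smaller QTL and animal sets within larger ones. QTL number is the essential factor. Forest accuracy should fall by roughly 0.1 across that range, with the lead gone by about 100 QTL, while GBLUP barely moves.
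2. I will tune on a separate replicate, then fit all models to the same 20 replicates and predict the later generation. A residual neural network is mainly worth adding at 10,000 animals and 50–100 QTL.
3. I will correlate predictions with true breeding values. For each scenario, I will report the mean paired difference from GBLUP and its standard error, the standard deviation of the differences divided by √20.
4. I will regress true on predicted values, expecting a slope near one for GBLUP and above one for the forest, whose predictions are compressed.

If the forest predicts kids better than training does, it has probably fitted the does' residual noise. Retraining on true breeding values should reverse that pattern.

These thresholds rest on one simulation design and may shift with our markers and linkage disequilibrium. For real traits, I will judge which scenario applies from the variance explained by the top regions. Before calling a forest best, I would also try Bayesian variable selection, which exploits sparsity too.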